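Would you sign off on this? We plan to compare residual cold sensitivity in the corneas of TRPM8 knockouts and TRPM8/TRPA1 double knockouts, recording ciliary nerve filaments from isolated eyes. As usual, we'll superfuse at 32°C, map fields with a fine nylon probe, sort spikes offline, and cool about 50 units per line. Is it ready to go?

Your comparison rests on whichever 50 units a different stimulus happens to turn up. That captures plentiful types reliably and scarce ones by luck, so a difference confined to a scarce, highly responsive type can vanish.

In skin, a mechanical sample this size can miss the strongest cold fibers of TRPM8 knockouts, even mechanosensitive ones, probably because they're rare. For cornea this is only a suspicion, but it could leave you underestimating sensitivity and wrongly calling the lines alike.

Before starting, add an independent cold search to both lines. Warm the preparation to 33–35°C for all recordings, and pass a small piece of ice over the cornea without contact, validating this in wild types. Aim for at least 100 filaments per line, counting negatives. Rewarm each unit, apply your usual ramp, and compare firing by search method, which should reveal any stronger class. Keep the probe sample as your sole source for the percentage responding.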